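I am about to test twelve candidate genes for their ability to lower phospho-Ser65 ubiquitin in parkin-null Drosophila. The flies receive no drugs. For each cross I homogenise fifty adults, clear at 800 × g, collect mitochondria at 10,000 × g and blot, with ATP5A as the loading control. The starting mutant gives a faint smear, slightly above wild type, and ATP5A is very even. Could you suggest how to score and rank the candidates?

Change the sample preparation before ranking anything. Young parkin nulls should give a strong signal against an almost blank wild type, so your preparation is probably losing most of what you want to suppress.

The pS65-ubiquitin lies mainly on swollen, disrupted muscle mitochondria. These may sink with the debris or break into pieces too small to pellet, although the route is unproven. They carry little ATP5A, so your even control cannot vouch for them. A candidate that merely changed their sedimentation could look like a hit.

Dissolve the membranes before throwing anything away:

1. Collect males aged 2–3 days for every genotype, since the signal climbs with age. Use independent collections as replicates.
2. Chill RIPA buffer (50 mM Tris pH 7.4, 150 mM NaCl, 1% NP-40, 0.5% deoxycholate, 0.1% SDS) with protease and phosphatase inhibitors.
3. Drop ten whole flies into 180 µL with 1.4 mm ceramic beads. Beat for three 10-second bursts, cooling in between, and rest on ice for 10 minutes.
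4. Centrifuge cold at 21,000 × g for 5 minutes. Take 90 µL, spin it at the same force for 10 minutes, and save 50 µL.
5. Blot 30 µg in LDS sample buffer, with wild type and the starting mutant on every gel.
6. Confirm specificity with Pink1-null flies or USP2 digestion. Wild types fed 5 mM paraquat for three days supply a positive control.
7. Divide each lane's pS65-ubiquitin signal by its total-protein stain. Divide that value by the starting mutant's value on the same gel, and rank candidates by the mean ratio, reporting its spread.

Begin the screen once mutant and wild type separate clearly. If follow-up work needs fractions, first blot every pellet and supernatant beside total lysate for each genotype, and use them only if the difference survives.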